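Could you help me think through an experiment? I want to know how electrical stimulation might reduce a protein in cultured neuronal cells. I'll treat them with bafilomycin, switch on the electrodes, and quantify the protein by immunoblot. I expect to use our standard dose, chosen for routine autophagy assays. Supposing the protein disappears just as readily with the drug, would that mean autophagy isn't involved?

It would count against autophagy only if you could show that the drug was working during stimulation. In SH-SY5Y cells treated with bafilomycin, electrical stimulation can lower LC3-II to around the vehicle level. It probably weakens the block, though the drug might instead be lost or inactivated, or fewer autophagosomes might form. Your cells and settings may behave differently, so check them as follows.

1. Use the cells, construct and pulse settings intended for the real experiment.

2. Set up four conditions: vehicle with sham, bafilomycin with sham, vehicle with stimulation, and bafilomycin with stimulation. Shams should get identical handling without the current. This is the essential step, since a dose that works in routine assays has not been verified under stimulation.

3. Keep the drug in the medium from start to finish. A starting schedule is 40 nM for six hours, with stimulation during the final two.

4. Harvest every dish when stimulation ends, as a precaution against the markers climbing back.

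5. Immunoblot for your protein and LC3-II, normalizing for loading. Don't substitute p62 or LAMP-1 staining, which can decline only modestly.

6. Subtract sham vehicle LC3-II from sham bafilomycin LC3-II. If there is no clear increase, sort out the drug or assay before going further.

7. Make the same subtraction for the stimulated pair. If this increase is clearly smaller, your block is unverified. Rule out cell damage, then try a different dose and, after that, another means of blocking autophagy. Neither is a sure cure, so each must pass the same comparison.

If bafilomycin turns out to abolish the protein loss, you can infer lysosomal involvement as usual. If the loss continues and the LC3-II increase shrinks, keep autophagy on the table. If the loss continues and a clear increase holds at full size under stimulation, take that as evidence against autophagy.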